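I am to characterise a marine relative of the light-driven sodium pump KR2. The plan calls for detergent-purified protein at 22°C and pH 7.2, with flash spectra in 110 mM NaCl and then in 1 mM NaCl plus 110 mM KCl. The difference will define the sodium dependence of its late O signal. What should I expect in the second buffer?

My only baseline swaps the active substance for a close chemical relative at a high dose. A relative with even feeble activity can matter when there is so much of it, and subtraction then removes part of the real effect. I remember this from yeast ageing. D-serine cannot replace its mirror image, L-serine, as a nutrient, yet at high doses it also prolongs survival, for unknown reasons, making L-serine's benefit look smaller.

Potassium is my D-serine. If this pump accepts it, I will underestimate the sodium response and probably blame the remainder on trace sodium or protons.

KR2 itself can pump potassium weakly, the likeliest reason for a small O signal where 1 mM sodium alone gives almost none. So I tentatively expect a small residual signal. Reports conflict even for KR2, and for its relative this is only a suspicion.

I will add a potassium-free buffer with the same 1 mM sodium, using non-transported N-methyl-D-glucamine to match ionic strength at the same pH. If potassium contributes, O should exceed that baseline and grow as I titrate potassium in. Should O disappear, I cannot claim proton pumping, since its amplitude can shift without transport changing. For that I will need currents recorded across intracellular pH 6 to 9.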